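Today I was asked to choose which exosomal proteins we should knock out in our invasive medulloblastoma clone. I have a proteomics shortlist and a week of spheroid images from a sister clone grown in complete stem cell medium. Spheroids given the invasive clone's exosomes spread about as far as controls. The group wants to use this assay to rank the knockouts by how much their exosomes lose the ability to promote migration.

I cannot rank losses until normal exosomes give a signal. The recipients' own exosomes and growth factors may be masking one. Before choosing targets, I will find a non-toxic GW4869 dose that lowers vesicle release per cell, then cross inhibitor or matched DMSO with donor exosomes or plain liposomes. My key readout is migration with inhibitor plus exosomes minus migration with inhibitor plus liposomes. Masking is only a possibility, but if rescue is reproducible, I can rank knockouts by lost rescue. That ranking will apply to recipients with reduced secretion.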